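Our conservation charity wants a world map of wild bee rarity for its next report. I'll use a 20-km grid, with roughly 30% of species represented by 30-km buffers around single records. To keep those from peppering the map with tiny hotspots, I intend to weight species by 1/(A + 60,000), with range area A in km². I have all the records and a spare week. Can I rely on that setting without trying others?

No. That constant was chosen from the appearance of global ant maps, and its fit to bees is unestablished. Use your week to map 1/(A + c) at c = 0, 15,000, 60,000 and 120,000 km², overlaying record density and known endemic areas. Stay with zero if tiny hotspots are scarce, and at or near zero if well-surveyed neighboring land lacks those bees. If they mark collecting sites with unsampled surroundings, try 60,000 first, and publish with a value that fades them without losing the small centers you already know.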